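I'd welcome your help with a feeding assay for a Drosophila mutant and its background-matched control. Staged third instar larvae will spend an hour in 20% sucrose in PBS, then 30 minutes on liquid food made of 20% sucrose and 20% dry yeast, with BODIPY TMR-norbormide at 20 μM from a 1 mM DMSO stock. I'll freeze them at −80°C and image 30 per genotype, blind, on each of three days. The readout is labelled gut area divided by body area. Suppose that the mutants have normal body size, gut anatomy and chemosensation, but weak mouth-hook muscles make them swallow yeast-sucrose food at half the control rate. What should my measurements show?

The food contains 20 μM probe and 2% DMSO, either of which could make it slightly more or less appealing. To distort your comparison, though, the additives would have to affect the genotypes differently or nearly stop both from eating. Both groups get the same mixture and have normal chemosensation, and hungry larvae have a strong stimulus to feed in 20% yeast and sucrose. Any modest taste effect should shift both together and leave the difference intact.

Your mutants should show a clearly smaller labelled gut area relative to body area. In 30 minutes they will swallow about half as much labelled food, so fluorescence will occupy a shorter stretch of gut. With body size and gut anatomy matched, that lower ratio reflects lower intake. Roughly half the control value is a reasonable expectation, although projected area will not track swallowed volume exactly in a coiled tube. Individual larvae will overlap, but 30 per genotype should readily reveal a deficit this large, in the same direction on each of the three days.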